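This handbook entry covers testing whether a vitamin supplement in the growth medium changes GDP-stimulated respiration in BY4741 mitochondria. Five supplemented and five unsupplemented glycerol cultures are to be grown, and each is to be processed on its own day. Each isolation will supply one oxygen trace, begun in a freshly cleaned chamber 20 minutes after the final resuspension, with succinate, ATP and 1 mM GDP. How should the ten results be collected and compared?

GDP stimulation falls from roughly twofold in a preparation's first trace to about a quarter above baseline afterward, which distorts comparisons among successive aliquots. Here every value is a first trace from its own preparation, taken at the same age, so an ordinary group comparison is fair.

1. Assign the cultures to days at random, so that changes in reagents or technique do not track the supplement.
2. Keep to the 20-minute start and the cleaning routine, and record the actual time. These keep the traces comparable.
3. Divide the rate after GDP by the rate before it, so that each sample is referred to its own baseline.
4. Keep all ten values. No preliminary run or plateau is needed, because neither group contains later traces.
5. Plot the individual points, since first responses vary widely and readers should see the spread.
6. Compare the two groups with five biological replicates each. Report the difference and its confidence interval as the supplement's effect on the first GDP response.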